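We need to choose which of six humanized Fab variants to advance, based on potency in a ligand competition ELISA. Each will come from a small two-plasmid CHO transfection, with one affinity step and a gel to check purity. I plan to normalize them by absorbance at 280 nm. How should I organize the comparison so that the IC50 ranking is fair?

Run non-reduced intact LC-MS on every variant before making dilutions, checking each against its calculated Fd–light and Fd–Fd masses. Certain humanized Fd (VH-CH1) chains are secreted from transient CHO cultures as disulfide-linked homodimers despite co-transfected light chain. These resemble Fab on gels and count toward absorbance, so an apparent potency difference could reflect Fab content. Peak heights won't give an exact correction. Hold back preparations showing Fd–Fd for remaking and retesting, and rank those showing only Fd–light in replicate dilution series with a shared reference on each plate.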